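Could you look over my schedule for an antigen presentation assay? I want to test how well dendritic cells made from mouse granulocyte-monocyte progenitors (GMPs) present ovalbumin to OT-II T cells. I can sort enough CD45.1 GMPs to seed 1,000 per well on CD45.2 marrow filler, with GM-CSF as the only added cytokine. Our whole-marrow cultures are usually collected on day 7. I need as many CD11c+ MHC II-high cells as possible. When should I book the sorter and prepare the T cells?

Book the sorter for the third week, provisionally days 16–21, and prepare the T cells to match. Day 7 mainly captures dendritic cells (DCs) from monocyte-dendritic cell progenitors. GMP-derived DCs peak after the second week, so adding two days to your routine would still miss most of them.

Use 50,000 filler cells per well in 24- or 48-well plates. Replace half the medium with fresh GM-CSF medium every three to four days for up to 21 days.

This timing comes from one laboratory, so run a pilot before committing OT-II mice. On days 7, 14, 17 and 21, count replicate wells and calculate live cells × CD45.1 fraction × DC fraction among CD45.1 cells. Choose the day with the largest number, since percentages can climb while cells are being lost.

At harvest, pipette gently to collect floating and loosely attached cells, leaving adherent macrophages behind. Sort live CD45.1+ CD11c+ MHC II-high cells, excluding MHC II-intermediate precursors. Expect mostly CD32b-positive DCs, but first confirm that your CD16/32 block does not mask that stain.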